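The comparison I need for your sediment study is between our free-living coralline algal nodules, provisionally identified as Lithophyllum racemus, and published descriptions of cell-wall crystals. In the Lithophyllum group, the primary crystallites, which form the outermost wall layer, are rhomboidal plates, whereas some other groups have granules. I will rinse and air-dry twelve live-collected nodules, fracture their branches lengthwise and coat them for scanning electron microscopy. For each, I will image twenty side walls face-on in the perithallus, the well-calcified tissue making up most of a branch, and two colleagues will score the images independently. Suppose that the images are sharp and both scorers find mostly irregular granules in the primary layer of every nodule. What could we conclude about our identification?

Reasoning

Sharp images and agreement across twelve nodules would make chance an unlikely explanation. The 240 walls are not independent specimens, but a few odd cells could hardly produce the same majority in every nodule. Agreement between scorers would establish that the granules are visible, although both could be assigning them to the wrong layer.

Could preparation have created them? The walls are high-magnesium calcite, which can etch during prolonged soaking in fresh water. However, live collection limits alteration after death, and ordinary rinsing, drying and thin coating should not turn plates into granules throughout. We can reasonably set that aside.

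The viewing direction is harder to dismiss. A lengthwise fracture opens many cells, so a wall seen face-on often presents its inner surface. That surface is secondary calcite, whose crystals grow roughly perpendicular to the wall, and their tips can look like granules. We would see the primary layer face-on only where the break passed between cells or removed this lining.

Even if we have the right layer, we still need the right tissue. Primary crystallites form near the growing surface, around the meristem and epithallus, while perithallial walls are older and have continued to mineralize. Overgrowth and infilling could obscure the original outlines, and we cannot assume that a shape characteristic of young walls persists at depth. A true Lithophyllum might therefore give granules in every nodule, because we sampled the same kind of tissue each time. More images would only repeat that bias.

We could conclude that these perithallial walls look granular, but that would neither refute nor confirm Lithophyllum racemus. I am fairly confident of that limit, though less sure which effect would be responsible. Moving to another tissue helps only if a true Lithophyllum would reveal its plates there, and the growth pattern cannot tell us where that is. Limited experimental evidence suggests that even surface walls commonly show irregular grains. The better prospect is the hypothallus, either the original basal cells or a secondary layer spreading across the roof of an old conceptacle, a buried reproductive chamber. Our branches may lack the original base, so those roofs are worth seeking. This guidance is qualitative and findings elsewhere are mixed, which makes it something to verify.

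We should retain the provisional name and compare hypothallial with perithallial walls in each nodule, using broken edges to identify the outermost layer before scoring it face-on. I think plates are reasonably likely to emerge, which would support the group without proving the species. If the shapes remain ambiguous, we should obtain DNA before reassigning anything.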